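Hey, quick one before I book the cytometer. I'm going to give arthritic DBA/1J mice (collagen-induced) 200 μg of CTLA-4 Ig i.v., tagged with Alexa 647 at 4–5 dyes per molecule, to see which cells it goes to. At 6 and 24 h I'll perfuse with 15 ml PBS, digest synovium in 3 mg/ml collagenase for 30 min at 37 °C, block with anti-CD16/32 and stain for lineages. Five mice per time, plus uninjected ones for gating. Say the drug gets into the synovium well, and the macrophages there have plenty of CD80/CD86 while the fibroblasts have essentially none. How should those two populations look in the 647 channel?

The 4–5 dyes per molecule caught my eye, since overlabelled proteins can get sticky. But Alexa 647 is sulfonated and hydrophilic, and that's an ordinary load for a protein of roughly 90 kDa. To blur your comparison, dye-driven sticking would have to rival high-avidity CD80/CD86 binding and survive perfusion, digestion and washing, which is very unlikely.

So the macrophages should be clearly 647-positive at both 6 and 24 h, probably with a broad spread of intensities, and any drug they've internalised will still fluoresce. The fibroblasts should sit at or near background. Gate each population against its counterpart in the uninjected mice, since their autofluorescence differs, and go ahead and book.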